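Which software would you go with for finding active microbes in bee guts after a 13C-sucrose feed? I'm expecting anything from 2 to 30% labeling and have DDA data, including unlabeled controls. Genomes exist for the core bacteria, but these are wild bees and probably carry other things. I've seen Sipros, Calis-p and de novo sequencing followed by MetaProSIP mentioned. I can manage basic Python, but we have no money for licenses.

I'd use Sipros 4. It's free and searches across enrichment levels, so it can identify peptides at 20 or 30 atom% 13C that ordinary searches miss. Its main costs are computing time and the need for a good protein database.

Build that database from the core genomes, public gut genomes from related bees, the host or its nearest sequenced relative, and contaminants. To see what's missing, run Casanovo on the unlabeled controls, put peptides scoring above about 0.9 through Unipept, and add proteomes for well-supported extra taxa. Look out for yeasts, trypanosomatids and pollen. Search the controls normally, reduce the database to the proteins detected plus those found in a regular search of the fed bees, and then run the labeled search in 1% steps at 1% FDR. Keep the core proteomes whole if computing allows, since heavily labeled proteins can escape that first pass.

Calis-p is the better choice if most labeling turns out to be below about 10%. It resolves small shifts well, but relies on conventional identifications, which fall away as enrichment rises. De novo sequencing followed by MetaProSIP is better if many confident Casanovo peptides match nothing available. It also reports the fraction of newly made protein, but takes more assembly, usually gives coarser taxonomy, and needs a surviving light peak or identifications transferred from controls. If you use the predictions themselves as a search database, start with scores above 0.99 and compare a few cutoffs, since wrong same-mass variants can displace the true peptides. Both routes are free, and basic Python is enough.

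Pilot one control and one fed sample before committing. Controls should read about 1.1% 13C, and putting them through the same labeled search shows your false positive background. I'd call a taxon active when at least three to five peptides specific to it exceed that background in replicate bees. Bear in mind that label can also arrive through host metabolites or cross-feeding, so early time points are your best evidence of direct sugar use.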